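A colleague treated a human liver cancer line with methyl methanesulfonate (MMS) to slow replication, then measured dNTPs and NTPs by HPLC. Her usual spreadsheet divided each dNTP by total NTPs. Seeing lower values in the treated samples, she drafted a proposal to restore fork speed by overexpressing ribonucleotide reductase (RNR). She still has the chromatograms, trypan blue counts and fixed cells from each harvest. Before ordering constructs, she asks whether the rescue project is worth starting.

Approving the project from this spreadsheet could commit months to correcting a shortage that does not exist. MMS can double or triple major NTPs per cell, and a doubled denominator makes an unchanged dNTP appear halved. She should work through the following steps first.

1. Consider production and use separately. Inhibited RNR should drain the pools, whereas a downstream block should leave some dNTPs modestly elevated.

2. Cover several doses and times, including the gentlest treatment that slows replication. Record viability, because dead cells lose nucleotides while still contributing biomass. Simply reverting to raw amounts could produce another false shortage.

3. For new samples, extract equal cell numbers in ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, collecting suspended cells by filtration. Measure the four dNTPs and four NTPs in each extract.

4. Divide summed NTPs by the intact cell count. This check matters most, and her existing records allow it today. If treatment leaves that value steady, calculate R = (dNTP/ΣNTP with MMS) ÷ (dNTP/ΣNTP without MMS). If it moves either way, compare each dNTP per intact cell. Report absolute amounts in both cases.

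5. Measure DNA content in the fixed cells, since accumulation in early S phase can itself alter average pools.

6. Judge the four dNTPs as a set. Increases in most argue against general starvation, while several marked decreases suggest restricted supply. One modest decrease might affect forks but does not establish RNR inhibition.

The rescue project has a rationale if substantial depletion survives these checks. If pools per intact cell are steady or higher, these data give her no reason to order the constructs. Laboratories report mixed responses, including which dNTPs rise, so she should confirm the pattern in fresh cultures before deciding.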